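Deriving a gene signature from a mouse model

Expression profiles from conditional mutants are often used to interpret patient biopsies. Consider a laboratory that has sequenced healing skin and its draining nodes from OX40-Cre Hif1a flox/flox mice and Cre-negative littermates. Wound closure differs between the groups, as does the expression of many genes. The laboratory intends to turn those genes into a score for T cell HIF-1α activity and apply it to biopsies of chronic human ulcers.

The score can be given that meaning only if the differences originate in T cells. The OX40 knock-in also recombines extensively in healthy epidermis and follicles, making intact animals presumptive knockouts in both T cells and keratinocytes. A signature derived from them may report epidermal changes. Sequencing sorted T cells does not cure this, because normal T cells respond to abnormal skin. The essential measure is to derive the signature in Cre-negative hosts.

1. Breed with one maternally transmitted Cre copy, avoiding the frequent recombination in the male germline, and include a Rosa26 reporter.
2. Inspect the reporter in sections of unwounded skin. OX40 staining can miss recombined epidermis.
3. Quantify Hif1a deletion in sorted keratinocytes and T cells.
4. Transplant Cre-positive flox/flox marrow, or Cre-positive Hif1a wild-type marrow, into irradiated, congenically marked, Cre-negative hosts. Allow eight to twelve weeks and confirm chimerism, then wound and sequence.
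5. Choose Rag-deficient hosts if residual host T cells could conceal the effect. Exclude other marrow lineages by transferring purified T cells, using large numbers to limit activation by lymphopenia.
6. Profile mutant and control hosts given wild-type marrow to reveal the epidermal contribution.

Build the score from genes that follow donor genotype, and set aside those that follow the host. Spontaneous enlargement confined to skin-draining nodes is a further sign of a cutaneous cause, and spontaneous disease that persists on a Rag-deficient background does not require T cells.

A prominent deleted band in ear or tail DNA is expected from the epidermis and does not justify dropping a sample. Inherited deletion is assessed in sorted B cells and Cre-negative littermates.

These precautions rest on reporter imaging and one floxed gene in one line. The original data may remain usable if Hif1a proves intact in keratinocytes, or if its loss there demonstrably leaves the readout unchanged.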